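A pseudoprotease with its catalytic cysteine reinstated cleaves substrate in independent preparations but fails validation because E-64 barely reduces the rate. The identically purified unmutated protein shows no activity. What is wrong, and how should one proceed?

Quite possibly nothing is wrong with the protein, and E-64 is the wrong validation test. It mainly inhibits papain-like enzymes, while genuine cysteine proteases such as caspases, legumain and TEV protease are largely resistant. Even a repaired cathepsin B paralog can be active yet resist it, perhaps because other cleft substitutions remain. Reproducible activity and an inactive parent already favor real reactivation, provided a gel shows that the parent survived and underwent any required processing.

Repaired enzymes may also digest themselves quickly. If yours needs activation, sample from the first few minutes and assay immediately at the peak, beside the parent and a mock activation.

The next possibility is inadequate inhibition conditions. E-64 reacts stoichiometrically, and weak enzymes are often assayed at micromolar concentrations, so the usual 10 µM may be insufficient. Try fresh inhibitor at 100 µM, in at least tenfold excess over protein, for 15 minutes (an hour if the enzyme is stable) before adding substrate. Preincubate the vehicle control equally long so decay isn't mistaken for inhibition. Run papain in the same buffer to check the stock.

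A contaminant is less likely, but could copurify preferentially with the mutant if its folding or yield differs. Check whether activity tracks your protein through size exclusion, and whether AEBSF, EDTA or pepstatin suppresses it. If the activity separates from the protein, add that purification step and retest.

The quickest informative experiment is to reduce the protein, desalt away the DTT, and treat it with 1 to 5 mM iodoacetamide or N-ethylmaleimide for 30 minutes near pH 7. Quench with DTT and assay beside mock-treated and high E-64 samples. Loss with the alkylator alone supports a thiol-dependent, E-64-resistant enzyme, although it doesn't establish which protein is responsible.

To settle that, keep the restored cysteine and mutate its partner histidine to alanine, checking that the protein still folds. Loss of activity is strong evidence that the rebuilt site does the catalysis. Intact mass after E-64 treatment also helps: no adduct explains the resistance, whereas complete labeling at that cysteine with undiminished activity points to another enzyme.

I would replace the E-64 criterion with activity that rises with concentration and any processing while the parent and mock stay at background, backed by histidine dependence, alkylator sensitivity and coelution. If those remain ambiguous, use a covalent probe based on the cleaved substrate and identify the labeled protein and residue by mass spectrometry. Failed labeling doesn't rule out rescue, especially with E-64-based probes such as DCG-04.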